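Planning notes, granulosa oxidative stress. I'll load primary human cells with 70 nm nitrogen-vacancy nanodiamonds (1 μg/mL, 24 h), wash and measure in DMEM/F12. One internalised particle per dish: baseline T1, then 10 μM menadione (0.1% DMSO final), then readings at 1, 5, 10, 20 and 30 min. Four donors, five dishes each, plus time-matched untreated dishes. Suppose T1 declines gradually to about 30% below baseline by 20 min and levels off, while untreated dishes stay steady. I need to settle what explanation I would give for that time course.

I'll start with the menadione as it enters the dish. Could it, or the DMSO, shorten T1 directly? Both are closed-shell molecules, so neither supplies the electron spin noise that relaxes the NV centres. They would have to alter the diamond's surface or charge state enough to raise the relaxation rate by about 43%, which is what a 30% fall in T1 means. That seems unlikely at 10 μM and 0.1% on a particle already coated in protein inside a cell. I would also expect a solvent effect to appear promptly. Untreated dishes don't test this, so vehicle and cell-free additions would be useful confirmation.

Menadione then crosses the membrane. Some is conjugated to glutathione, some is reduced to the hydroquinone, and some takes one electron to become a semiquinone, which passes it to oxygen and makes superoxide. Most superoxide soon becomes hydrogen peroxide, which is invisible to the sensor unless it yields further radicals. Only unpaired spins within tens of nanometres count, so a particle inside an endosome will miss much of the production. That limits what I can say about the whole cell, but doesn't explain away a treatment-dependent decline.

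Does the slow decline mean radicals are piling up? Superoxide and semiquinone turn over far too quickly for a 20-minute stockpile, and T1 responds to the spins present during acquisition. Averaging can smooth the earliest points, but the slow trend more likely reflects a shifting balance between production and removal. Steady untreated dishes make illumination or particle drift a poor explanation.

I would attribute the curve to cellular redox cycling of menadione, which raises the local radical level as antioxidant buffering is drawn down, until production and removal reach an approximate new balance at around 20 minutes. The plateau indicates a sustained elevation, without implying that production has stopped or identifying the radicals involved.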